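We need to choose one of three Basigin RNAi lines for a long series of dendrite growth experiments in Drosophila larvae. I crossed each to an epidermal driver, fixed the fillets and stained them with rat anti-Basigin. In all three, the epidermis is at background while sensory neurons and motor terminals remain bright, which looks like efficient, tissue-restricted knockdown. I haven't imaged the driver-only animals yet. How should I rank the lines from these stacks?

Repeat the staining on new larvae, applying anti-Basigin before fixation, and rank the lines from those images. With fixation first, even normal epidermis can sit at background while neurons and motor terminals shine. An ineffective RNAi line could produce exactly the stacks you have.

1. Dissect driver-only larvae and all three knockdowns in one session. Bathe the living fillets in primary for 15 minutes at room temperature. Use saline with no detergent and a starting dilution of 1:100.
2. Wash off free antibody with PBS three times, allowing 3 minutes per wash.
3. Go directly to 4% paraformaldehyde for 18 minutes, at room temperature on a gentle shaker.
4. Make the washing, permeabilization and blocking buffers with Tween-20, provisionally 0.3%. The rat antibody reportedly does not tolerate Triton X-100, though correcting only the detergent will leave the epidermis blank.
5. Add anti-Coracle to show septate junctions and enclosed dendrites, and anti-HRP to show the arbors. Continue through secondaries, washes and mounting with no Triton.
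6. Include no-primary and fixed-first samples, and hold acquisition settings constant.

Inspect the driver-only epidermis before anything else. It should show Basigin at cell borders and along some dendrite segments, overlapping Coracle. Optimize the dilution there, and check the pattern against a GFP trap in case the antibody has clustered the protein. Until that control is positive, loss of signal means nothing.

Then compare background-subtracted signal at cell borders away from dendrites, where neuronal Basigin will not confuse the reading. Favor the line with the clearest consistent loss across larvae. This staining has only qualitative support and misses intracellular protein, so treat small differences as ties and describe the result as reduced surface Basigin. Loss of epidermal GFP in a protein trap background would provide an independent check before you commit.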